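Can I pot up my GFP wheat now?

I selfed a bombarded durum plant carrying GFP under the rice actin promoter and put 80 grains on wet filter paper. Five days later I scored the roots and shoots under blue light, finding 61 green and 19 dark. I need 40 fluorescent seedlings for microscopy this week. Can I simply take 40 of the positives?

Best answer: Yes, go ahead. Counts from bombarded wheat become misleading when someone scores the endosperm and uses it to predict the seedling. The two tissues can inherit the same inserts yet express them differently, so some glowing grains give dark plants.

You scored roots and shoots after germination, which means you have already seen expression in the very seedlings you will use. No prediction between tissues is involved, and your 61 needs no discount. Choose 40 healthy positives, pot them, and keep the others as spares.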